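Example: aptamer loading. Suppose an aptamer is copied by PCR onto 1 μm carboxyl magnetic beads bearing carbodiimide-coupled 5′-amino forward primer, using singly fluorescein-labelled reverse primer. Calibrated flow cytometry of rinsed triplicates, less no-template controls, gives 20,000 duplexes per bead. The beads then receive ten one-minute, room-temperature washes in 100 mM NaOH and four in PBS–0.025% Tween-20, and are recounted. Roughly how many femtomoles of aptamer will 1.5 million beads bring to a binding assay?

I start with what was counted. Each duplex carries one fluorescein on its reverse strand, so 20,000 duplexes imply about 20,000 extended forward strands, which are the aptamers. Alkali removes the labelled partners, so the beads should go dark even if every aptamer remains.

Could ten washes also damage or detach the aptamer? Alkaline strand separation was developed for immobilised DNA, and it relies on a backbone and an anchor that both tolerate high pH. RNA would be vulnerable because its 2′-hydroxyl attacks the backbone, and a biotin–streptavidin anchor can leak as the protein denatures. Here, however, I have PCR-made DNA attached through an amide bond. To change a rough answer, tens of percent would have to be lost, whereas ten minutes at about pH 13 and room temperature should hydrolyse a negligible fraction of either. Alkali could remove merely adsorbed DNA, but thermal cycling and rinsing should already have shed most of that before the measurement. The aptamer will unfold, but that is reversible once the PBS washes restore neutral pH.

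Fourteen washes will probably lose some beads, but they are recounted afterwards, and losing beads doesn't change the loading on those remaining.

I can therefore multiply 20,000 by 1.5 million to get 3 × 10¹⁰ molecules. At 6.02 × 10⁸ molecules per femtomole, the beads bring roughly 50 fmol of aptamer to the assay.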